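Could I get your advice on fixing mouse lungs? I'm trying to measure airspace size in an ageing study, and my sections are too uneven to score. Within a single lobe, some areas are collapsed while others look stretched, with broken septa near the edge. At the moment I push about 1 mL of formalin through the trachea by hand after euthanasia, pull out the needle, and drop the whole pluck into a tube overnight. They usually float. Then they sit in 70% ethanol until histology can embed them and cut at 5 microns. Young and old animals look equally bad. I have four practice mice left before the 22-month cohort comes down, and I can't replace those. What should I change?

Switch to constant-pressure inflation and tie off the trachea. Hand injection probably tears the septa, and withdrawing the needle lets fixative escape and the lung collapse.

- Euthanise by anaesthetic overdose, exsanguinate, and open the chest without nicking the lungs.
- Tie in a 20 to 22 gauge cannula, keeping its tip above the carina.
- Run in 10% neutral buffered formalin through bubble-free tubing, with the reservoir surface 25 cm above the lungs, for 20 minutes.
- Tighten a second ligature as you withdraw the cannula, then fix for 24 hours in 20 volumes of formalin, held under with gauze.
- Measure lung volume by displacement before moving to ethanol, and keep ethanol time consistent.

Use two practice mice to learn the setup and two to rehearse the final protocol, and see their sections before the cohort comes down. A reservoir that keeps draining means a leak, while an unfilled lobe usually means the cannula is too deep. If well-inflated lungs still section badly, ask histology to check wax infiltration and water bath time.

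Score mean linear intercept blind, on systematically sampled fields from the same lobe. Old lungs are more compliant, so expect them to take more fixative at the same pressure.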